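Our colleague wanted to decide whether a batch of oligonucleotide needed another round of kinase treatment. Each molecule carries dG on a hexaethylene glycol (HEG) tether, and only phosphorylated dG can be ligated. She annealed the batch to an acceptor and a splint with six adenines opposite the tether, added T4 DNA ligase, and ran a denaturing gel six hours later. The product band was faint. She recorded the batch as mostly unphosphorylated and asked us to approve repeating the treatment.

The gel cannot support that decision, because this splint would probably capture little even from a fully phosphorylated batch. Unpaired bases must fit within the tether's reach or loop out. Adenines tend to stack into a stiff spacer that holds the junction apart, while thymidines give way. At six bases, that choice can change yield by tens of times. She should repeat the assay as follows.

First, fit the spacer. A tether typically spans 0.79 times its extended phosphate-to-phosphate length, so HEG's 24.5 Å gives about 19 Å. For n stacked bases, set m = n + 1 and calculate the span in ångströms as d = √[(3.3m)² + (20 sin(17.3° × m))²]. Six bases need about 29 Å, whereas two need 18.6 Å.

Second, order a splint with two thymidines. This is the change that matters most, and longer incubation with the old splint is a poor substitute.

Third, use single-turnover conditions at 20°C, with 3.3 µM substrate, 4 µM ligase and 1.25 equivalents each of splint and acceptor. Keep ATP at or below 33 µM, including any carried over from the kinase step, since more strands the adenylated intermediate.

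Fourth, run a denaturing gel time course with a fully phosphorylated dG standard. Quantify substrate, product and adenylate, which runs about one nucleotide above substrate. Accumulating adenylate calls for less ATP, a pairing check or more time. Mostly unreacted standard points to the spacer. A mismatched splint should usually give roughly 100-fold less product.

The standard must carry dG, because each tethered base needs its own calibration. The geometry is only a guide, inferred without structures from one ligase, tether and short junction, so she should check neighboring lengths if capture disappoints. Once the standard ligates well, comparing her batch against it will show whether further treatment is needed.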